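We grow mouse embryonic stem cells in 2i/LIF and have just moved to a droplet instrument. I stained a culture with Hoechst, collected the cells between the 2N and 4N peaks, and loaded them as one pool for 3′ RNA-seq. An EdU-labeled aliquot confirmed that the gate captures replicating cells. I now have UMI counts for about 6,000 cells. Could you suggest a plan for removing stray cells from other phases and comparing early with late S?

Droplet counts come from captured RNA, so each cell's DNA content is lost on pooling and its phase must be inferred. Seurat does this with human tumor markers and falls back on G1 when both scores are negative. In cells like yours, expect G1 calls for perhaps half or more, well above the quarter that zero-centered scores would suggest. Trust your verified gate and filter on library quality alone. The few S calls will tend to be early S, and the G2/M calls late S.

For proper ordering, build a plate-based reference from your own line, since progression markers transfer poorly.

1. Sequence RNA and DNA from the same cells, including G1 controls.
2. Call replicated bins with a two-state hidden Markov model after G1 correction, and keep cells with 10–90% of usable bins replicated.
3. Select expressed genes that track this percentage in generalized additive models, at a false discovery rate of 0.05.
4. Order your droplet cells on a diffusion map of those genes.

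Transfer to droplets needs checking, so confirm that Plk1 rises along the trajectory.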